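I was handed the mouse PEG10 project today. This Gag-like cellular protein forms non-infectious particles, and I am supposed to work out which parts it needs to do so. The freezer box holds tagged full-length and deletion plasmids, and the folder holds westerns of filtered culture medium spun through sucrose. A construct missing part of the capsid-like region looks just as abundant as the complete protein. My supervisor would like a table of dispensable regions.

What does that band actually tell me? It says that protein got through a filter and sedimented. With HIV-1 Gag, an assembly-defective mutant can do that in Coomassie-visible amounts while making no recognizable particles, probably by riding on shed membrane. The evidence is slim, and I do not know whether PEG10 behaves likewise, but my assay has the same blind spot. I need electron micrographs before anything goes in the dispensable column.

First, I will run the deletions, complete PEG10 and empty vector together in the cells we plan to keep using.

Second, I will detect the same tag in lysates and pellets and compute 100 × (deletion pellet/lysate) / (full-length pellet/lysate). That column will be headed "release of pelletable protein."

Third, and most important, I will fix producer cells at harvest, around 48 hours, for thin sections. I will cover cytoplasm, plasma membrane and extracellular space in independent transfections, including the construct that seems fine. The roughly 100 nm shell is a Gag benchmark, so complete PEG10 must define what I look for, with empty vector showing the background vesicles. If I cannot identify particles in the positive control, I cannot interpret their absence in a mutant.

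Fourth, I will read both results together. A band with round buds and free shells supports particle formation. A band with nothing but dense membrane patches suggests defective assembly. Little release with tethered shells suggests a scission fault, while shells held inside suggest mistargeting. Expression without release or structures suggests an early failure.

Fifth, I will image pellets wherever the results clash, in case the sections missed uncommon or misshapen particles. Protease protection would be quicker, but an ordinary vesicle could shield the protein too.

Deletions giving only abnormal structures will be entered as "required for recognizable particles under these conditions," with a note that misfolding remains possible. For today, the capsid-like deletion gets "released in pelletable form, particle formation unknown."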